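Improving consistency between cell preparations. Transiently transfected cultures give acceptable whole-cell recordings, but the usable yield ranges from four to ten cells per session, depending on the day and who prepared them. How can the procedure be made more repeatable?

I would standardise cell condition and final plating first, since these usually affect yield more than the transfection reagent does. Bank one batch, replace cultures after about 15 passages, and split on fixed days before they exceed 80% confluence.

Seed by count, aiming for 60 to 70% confluence at transfection. For HEK cells in a 35 mm dish, start with 1 µg of DNA from one aliquoted preparation and a fixed reagent ratio. A marker on the channel plasmid makes fluorescence a better guide to expression.

At 24 hours, lift with Accutase for a timed three minutes, pipette gently five times, and plate about 10,000 cells per 12 mm poly-lysine coverslip. Allow two to three hours to attach, or overnight if your channel is protease-sensitive. Use each coverslip for under an hour, and keep pipette resistance and solution osmolarity consistent.

To locate the remaining variation, have two people prepare cells from the same flask, with one person patching both blind on a few occasions. Log attempts, gigaseals and usable recordings. Few fluorescent cells points to transfection, poor seals to handling or pipettes, and early losses to cell health or internal solution. Watching each other often reveals differences that the protocol omits.

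Some scatter is normal, but if expression remains the limitation, make a stable or inducible line.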